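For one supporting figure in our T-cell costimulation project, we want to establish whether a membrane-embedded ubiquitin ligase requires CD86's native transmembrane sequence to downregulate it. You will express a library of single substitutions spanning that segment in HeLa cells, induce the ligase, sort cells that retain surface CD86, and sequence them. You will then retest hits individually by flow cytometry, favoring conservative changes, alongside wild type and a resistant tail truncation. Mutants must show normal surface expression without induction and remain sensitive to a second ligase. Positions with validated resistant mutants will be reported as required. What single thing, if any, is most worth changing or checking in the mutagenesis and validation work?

We want to know whether the ligase needs the native transmembrane sequence, so let's follow what each outcome would tell us. A cell could retain CD86 because induction failed or because it was missorted, but individual retesting beside wild type removes those hits. A mutant could be misfolded, overexpressed or generally unable to be internalized, but normal uninduced surface levels and sensitivity to the second ligase argue against all three. The tail truncation shows us what resistance looks like. So we can trust a validated mutant to be specifically resistant.

Does that make its native residue required? A new side chain could obstruct the ligase at a position where the original contributed nothing. Favoring conservative changes reduces that risk, although even a small addition can disturb tightly packed helices.

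Now suppose we get no hits. Every library member still carries all but one of roughly twenty native residues. If recognition is spread over many weak contacts along the helix, losing any one may barely matter, particularly with plenty of induced ligase. We would then see the same empty screen whether the sequence was essential or irrelevant, and neither deeper sequencing nor more retesting would separate those cases.

Replacing the whole segment addresses both gaps. If CD86 with an unrelated helix is still downregulated, the native sequence is dispensable, and any point mutants probably act by interference. If it resists, we have evidence of a requirement even without single hits. That costs one construct in an assay we already run.

The main risk, then, is that single substitutions alone leave our actual question unanswered. We should add a full transmembrane replacement, using a hydrophobic helix of the same length from a protein this ligase ignores, while keeping CD86's ectodomain, flanking residues and tail. It should pass the same surface expression and second ligase checks before we interpret it.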